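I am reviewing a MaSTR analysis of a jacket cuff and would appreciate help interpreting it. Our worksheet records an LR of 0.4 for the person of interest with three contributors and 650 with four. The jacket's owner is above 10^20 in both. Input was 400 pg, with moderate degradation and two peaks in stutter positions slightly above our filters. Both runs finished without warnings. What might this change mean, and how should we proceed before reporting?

First check whether the worksheet records MaSTR's Overall LR or its Simple LR. Use the Overall LR for both runs, even if it is labelled "sub-sub-source", and confirm the definitions in your version. It averages whole-profile LRs over contributor positions, so it addresses whether the person contributed at all. The Simple LR does not track position across loci and can exceed 1 for a non-contributor when you assume one contributor too many, probably by matching different components at different loci. If 650 is the Simple LR, it is not reliable evidence of contribution.

If both are Overall LRs, the support most likely depends on a trace component, including those two peaks. With three contributors, the model may have to explain the person's alleles as stutter, drop-in or dropout, while a fourth makes room for them. That room could represent a real donor or simply absorb high stutter. An LR of 0.4 is close to uninformative, and 650 is not more correct for being larger. Neither the owner's LR nor the absence of warnings settles the contributor number.

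I would then proceed in this order:

- Have a second analyst assess contributor number without the person's reference or the LRs, using allele counts and peak balance. At 400 pg with degradation, a fourth donor can easily hide.
- Inspect both peaks for pull-up and combined back and forward stutter, and compare them with your validation data. Small parent peaks give variable ratios, so slightly exceeding a filter is weak evidence of an allele.
- Confirm that both runs used identical data and settings, with modelled stutter retained in the input.
- Compare mixture proportions and per-locus LRs. A near-zero fourth component with little improvement in fit favours three, while better fit across several loci supports four. If those two loci drive the change, diagnostic runs omitting them will show what support remains.
- Run each model three times and check convergence. This 1,600-fold gap far exceeds ordinary MCMC variation, but lengthen the chains if replicates differ by more than about tenfold.
- Condition on the owner under both propositions if their DNA is undisputed.

If extract remains, reamplify with more template if possible. Additional reproducible minor alleles outside stutter positions would be the most useful evidence. Otherwise, consider resampling the cuff.

If one number is clearly justified, report its Overall LR and disclose the other run. If both remain plausible, report both with their assumptions, or the lower if your SOP requires it, provided your validation covers low-level four-person mixtures.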